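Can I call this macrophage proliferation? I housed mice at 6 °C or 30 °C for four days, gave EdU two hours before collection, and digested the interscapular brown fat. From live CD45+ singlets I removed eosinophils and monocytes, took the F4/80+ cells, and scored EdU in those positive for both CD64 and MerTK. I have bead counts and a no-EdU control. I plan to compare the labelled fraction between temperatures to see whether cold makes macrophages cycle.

Best answer: An EdU percentage describes whichever cells the gate admits. That causes trouble when brown fat macrophages are defined by F4/80 alone, because monocyte-derived dendritic cells also carry it, expand in the cold and may supply much of the cycling signal.

You, however, scored cells positive for both CD64 and MerTK after removing eosinophils and monocytes. That is the conventional way to identify macrophages apart from dendritic cells, so go ahead as planned.

Set the EdU threshold with your no-EdU control. For each mouse, divide labelled macrophages by all macrophages, and use the beads to calculate macrophages per depot. Compare temperatures with the mouse as the unit of replication, and report the difference with its confidence interval. Collect enough events to estimate a small fraction reliably.

If labelling rises, you can report increased macrophage proliferation, since a two-hour pulse leaves little time for cells labelled elsewhere to arrive and mature. If it stays flat, report that you detected no increase on day four.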